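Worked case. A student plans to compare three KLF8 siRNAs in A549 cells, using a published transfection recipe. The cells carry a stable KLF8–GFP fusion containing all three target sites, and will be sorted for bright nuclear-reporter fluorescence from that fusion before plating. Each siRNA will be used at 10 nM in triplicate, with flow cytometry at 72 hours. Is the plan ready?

Borrowing a knockdown system from the literature can mislead when the target is scarcely present, because there is then little to remove. Ordinary untreated A549 has almost no KLF8 mRNA, despite a published knockdown. Such a line would normally be replaced by one chosen from unrelated RNA-seq controls, with expression required before starting.

That failure needs a missing target, however, and these cells are selected for making it. Their fluorescence comes from the very transcript that the siRNAs attack, so the native gene's level is irrelevant. The plan is ready. Transfect as written, alongside the usual non-targeting control, and rank the siRNAs by the fall in median fluorescence.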